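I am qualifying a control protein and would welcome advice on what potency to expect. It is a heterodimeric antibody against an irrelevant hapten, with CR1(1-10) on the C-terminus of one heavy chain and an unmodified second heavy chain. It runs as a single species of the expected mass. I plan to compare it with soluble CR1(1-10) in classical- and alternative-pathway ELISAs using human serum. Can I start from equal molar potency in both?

Yes, that is a sensible starting point. Counting domains falls short when two CR1(1-10) units share a molecule, because they can gain about 6- to 12-fold over the monomer in the alternative pathway, probably by binding adjacent C3b molecules. Your antibody carries only one unit, so there is no partner to provide that gain. Titrate both proteins on the same plate at matching serum dilution, and divide the monomer's molar IC50 by the fusion's. Expect a ratio near one in both pathways, allowing for assay noise and some effect of attachment.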